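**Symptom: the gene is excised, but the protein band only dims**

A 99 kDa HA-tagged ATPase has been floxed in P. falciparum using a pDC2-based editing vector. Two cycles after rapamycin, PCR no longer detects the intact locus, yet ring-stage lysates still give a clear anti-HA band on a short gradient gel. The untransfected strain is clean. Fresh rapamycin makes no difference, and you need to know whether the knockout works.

**Possible cause:** The surviving signal may belong to Cas9. These vectors commonly tag it with 3xHA, and expression can continue after drug removal. Besides the 168 kDa protein, a species near 95 kDa can appear and merge with the ATPase. Untransfected parasites contain neither.

**Test:** Confirm the tag on the vector map. Then rerun stage-matched parent, DMSO and rapamycin lysates beside the decisive sample, a line in which the same Cas9 is the sole HA protein. Use it only if its 168 kDa band shows. Extend the run to resolve a few kilodaltons, and scan the full membrane.

**Interpretation:** Look for a doublet with DMSO. An upper band that both controls lack and rapamycin removes is the ATPase, and the knockout works. An unchanged lower band matching the Cas9 control should be omitted from quantification.

**If still unclear:** That band's origin is inferred from sparse evidence, so add plasmid PCR and anti-Cas9, although a negative antibody result cannot exclude a fragment. Inseparable bands call for an ATPase-specific antibody, retagging or a confirmed Cas9-free clone.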